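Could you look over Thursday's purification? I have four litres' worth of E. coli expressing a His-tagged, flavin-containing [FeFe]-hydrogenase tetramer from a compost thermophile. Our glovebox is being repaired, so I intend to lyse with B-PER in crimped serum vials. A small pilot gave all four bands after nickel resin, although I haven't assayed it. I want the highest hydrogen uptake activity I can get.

Switch to sonication, with 1 mM dithiothreitol and 2 mM flavin mononucleotide in the lysis buffer. Detergent protocols can leave such complexes tens of times less active, even when all four bands appear. You needn't wait for the glovebox: saturate buffers with nitrogen, flush samples with argon, and keep them below 10 °C with the tip submerged. Evidence covers just one complex, so if you still prefer B-PER, first split a pellet and compare specific activities with matched additives. Also test buffers with and without fresh dithionite, provided your resin tolerates it.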